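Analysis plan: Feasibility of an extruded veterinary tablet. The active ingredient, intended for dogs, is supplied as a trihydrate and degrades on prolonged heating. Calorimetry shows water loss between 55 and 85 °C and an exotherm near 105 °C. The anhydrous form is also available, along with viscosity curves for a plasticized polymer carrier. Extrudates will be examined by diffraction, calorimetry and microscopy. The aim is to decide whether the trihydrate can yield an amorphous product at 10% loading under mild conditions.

Feasibility will be judged on trihydrate fed separately into a cooled melt. The exotherm may mean that dehydration creates a disordered solid that soon recrystallizes. A conventional preblend could lose that state before the carrier flows, giving a misleading negative answer.

We will melt polymer and plasticizer upstream through two kneading blocks, then hold the drug port and everything beyond it near 70 °C. We will verify the melt temperature and select a plasticizer level giving about 1,000–10,000 Pa·s there. Fully hydrated drug will enter directly ahead of a 90° kneading block, at a rate equal to dry throughput × 0.10 / (1 − hydrate water fraction).

The anhydrous form will receive identical processing. The primary outcome will be crystals visible under polarized light, since the other two techniques can miss traces. A benefit will be credited to the trihydrate only if it leaves fewer crystals than this control. Remaining crystals will prompt stronger mixing or lower loading first.

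This work is exploratory, because the approach rests on carbamazepine in a single carrier. Degradation, moisture, dissolution and shelf life will need their own tests.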